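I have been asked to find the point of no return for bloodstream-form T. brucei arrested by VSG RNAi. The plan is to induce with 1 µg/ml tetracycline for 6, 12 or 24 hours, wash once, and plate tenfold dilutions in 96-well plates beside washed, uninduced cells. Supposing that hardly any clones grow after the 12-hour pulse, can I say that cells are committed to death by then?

My time axis assumes that each exposure stops when I change the medium. But a treatment supplied far above its effective level can be diluted enormously and still work. In such an experiment, the real exposure may be longer than the one written down.

Here I would be supplying roughly 500 times the tetracycline needed for arrest. Dilution in the plates helps with what is in the medium, but I don't know how much the cells retain. If knockdown continues, cells still rescuable at 12 hours could die later, and I would place commitment too early. This is only a possibility, but empty wells couldn't distinguish it from the conclusion I want.

So I'll settle the inducer first, and it will be doxycycline. Tetracycline's weaker binding is tempting, but it takes about 2 ng/ml and is said to give more variable arrest. Doxycycline, potent as it is, allows recovery after 12 hours at a fully arresting 300 pg/ml. I'll bracket that with 0.03, 0.1, 1 and 3 ng/ml in tetracycline-free serum, including uninduced and routine cultures. The lowest dose that matches routine arrest in every repeat goes into the time course, and I'll check mRNA recovery for each pulse length.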